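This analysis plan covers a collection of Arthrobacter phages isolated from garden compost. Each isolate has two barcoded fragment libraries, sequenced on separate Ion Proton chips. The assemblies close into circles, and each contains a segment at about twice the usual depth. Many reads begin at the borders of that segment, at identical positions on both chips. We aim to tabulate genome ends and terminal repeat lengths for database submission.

We will list both ends as approximate and each repeat length as a likely minimum. Underrepresented terminal DNA shifts read edges and coverage steps inward together, and duplicate libraries can share that shift. Either terminus could lie roughly 75 bp further out, even if the other is exact. That figure rests on little evidence and will serve as neither a bound nor a correction. Coordinates will become final only after run-off Sanger sequencing of virion DNA at both ends, using outward-facing primers inside the repeat, 150–250 bp from each candidate.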